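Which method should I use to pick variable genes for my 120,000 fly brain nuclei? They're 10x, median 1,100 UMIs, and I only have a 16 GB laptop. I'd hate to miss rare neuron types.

I'd use analytic Pearson residuals, which handle shallow counts well and favour markers of rare populations. Run scanpy.experimental.pp.highly_variable_genes on raw counts with flavor="pearson_residuals", n_top_genes=4000 and chunksize=500. Leave theta at 100, since droplet noise is nearly Poisson after accounting for depth. That may not hold everywhere, so check that weakly expressed genes have residual variance near 1. Keep genes detected in as few as five nuclei, and skip batch_key if rare types might occur in only one sample.

Selection should fit in 16 GB with a sparse float32 matrix, but avoid computing residuals or scaling for all genes, which makes it dense. Subset first, then start with 100 PCs. If memory is still tight, flavor="seurat_v3" is a good, lighter alternative.

Your best protection for rare neurons is a second round: split into broad classes, reselect genes within each, and recluster. Check that a known small population, such as Pdf clock neurons, separates out.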